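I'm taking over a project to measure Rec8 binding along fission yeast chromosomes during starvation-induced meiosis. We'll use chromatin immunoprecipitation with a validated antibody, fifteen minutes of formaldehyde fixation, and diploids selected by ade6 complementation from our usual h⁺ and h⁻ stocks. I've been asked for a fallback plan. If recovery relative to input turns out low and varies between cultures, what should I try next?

It would be natural to adjust fixation or add antibody. But I'm dividing a signal made only by responding cells by material from every cell, and nothing in the selection ensures that they all respond. A variable share of bystanders makes any such ratio low and erratic, however good the chemistry.

Meiosis needs both mating types, and Ade⁺ status says nothing about that. These cultures contain cells that express just one, or mate, or respond out of step, probably because mat1 is still switching. They would add input DNA with little meiotic Rec8 bound at my sampling time. I might waste months on buffers, or conclude that binding is weak. Forcing meiosis by inactivating Pat1 would bypass the mating-type control that belongs to the process we want.

My next move would be new diploids. Both parents, one mat1-P and one mat1-M, should be prototrophic and carry the nonswitching H1Δ17 deletion. With natMX linked to one allele and hphMX to the other, double selection demands both. I'd mate on malt extract, streak onto both antibiotics the next day, and use colonies promptly, since overgrown ones can enter meiosis. After confirming sporulation within 24 hours without mating, I'd repeat the immunoprecipitation unchanged on old and new strains together. If the mixture was to blame, the new ones should give higher, steadier recovery.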